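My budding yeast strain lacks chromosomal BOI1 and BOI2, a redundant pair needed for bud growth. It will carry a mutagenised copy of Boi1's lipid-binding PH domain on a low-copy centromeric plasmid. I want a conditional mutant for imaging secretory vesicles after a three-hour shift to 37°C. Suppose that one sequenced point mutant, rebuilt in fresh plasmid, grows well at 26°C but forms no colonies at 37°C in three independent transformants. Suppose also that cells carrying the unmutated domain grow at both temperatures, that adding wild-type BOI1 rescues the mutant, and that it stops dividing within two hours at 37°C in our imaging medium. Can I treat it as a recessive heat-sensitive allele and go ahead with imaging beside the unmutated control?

The first thing that could mislead me is a second mutation, either in the plasmid or in the host, causing the heat sensitivity. Rebuilding the sequenced change in fresh plasmid separates it from other products of mutagenesis, and three independent transformants are very unlikely to have acquired the same chromosomal defect. Nor is the PH domain alone simply inadequate at 37°C, because cells carrying the unmutated version grow there.

Centromeric plasmids vary somewhat in copy number and are occasionally lost, so could loss explain the arrest? With both chromosomal genes gone, cells need the plasmid to keep growing, which continually selects for it. Loss of a few percent per division could not halt a whole culture within two hours, roughly one generation, and the control has the same backbone anyway.

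The mutant protein might instead become toxic when warm. A dominant poison should still impair growth with wild-type BOI1 present, however, and these cells are rescued. That is the practical test of recessiveness, and it fits a loss of function at high temperature. I don't need to know whether the domain unfolds or merely stops binding lipid to use it as a conditional allele.

Failure to form colonies takes days to score, so on its own it would not guarantee a defect during a short shift. Here, though, division stops within two hours in the actual imaging medium, which puts the three-hour observation after the onset of the defect and reasonably close to it. Warming also transiently disturbs actin polarity and vesicle delivery in normal yeast, but they generally recover well before three hours, and the unmutated control experiences the same shift. Differences between the two strains can therefore be attributed to the mutation.

Yes, I can treat this as a recessive heat-sensitive allele with high confidence. The rebuilding, rescue and arrest timing answer the questions that matter for this experiment, so I would go ahead with imaging beside the unmutated control as planned.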